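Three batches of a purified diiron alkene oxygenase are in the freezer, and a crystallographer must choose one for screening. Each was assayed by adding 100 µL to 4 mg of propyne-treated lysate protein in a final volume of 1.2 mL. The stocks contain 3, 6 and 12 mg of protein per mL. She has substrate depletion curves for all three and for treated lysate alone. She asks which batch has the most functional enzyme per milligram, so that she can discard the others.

Equal volumes delivered unequal doses: 0.075, 0.15 and 0.3 mg per mg of lysate protein. The last could make good enzyme look dead.

To see why, let E be the oxygenase concentration. Suppose it exceeds the lysate's coupling protein C and ferredoxin F, and binds both tightly and independently. The fraction holding both is about (C/E)(F/E), so

rate ∝ E × (C/E) × (F/E) = CF/E.

The rate therefore rises while partners are plentiful, then falls. This mechanism is unproven, so locate the turning point experimentally.

Reassay each batch around 0.1 mg per mg of lysate protein, using 0.1, 0.2, 0.4 and 0.8 mg with the same 4 mg of lysate. Include buffer, treated lysate alone, and mock-treated lysate with and without 0.8 mg to expose inhibition. Where net rate is proportional to dose, calculate

apparent specific activity = (rate − treated lysate rate) / mg added.

Choose on that value. Before discarding a silent batch, retry with equimolar ferredoxin and coupling protein, then check its iron and γ subunit.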